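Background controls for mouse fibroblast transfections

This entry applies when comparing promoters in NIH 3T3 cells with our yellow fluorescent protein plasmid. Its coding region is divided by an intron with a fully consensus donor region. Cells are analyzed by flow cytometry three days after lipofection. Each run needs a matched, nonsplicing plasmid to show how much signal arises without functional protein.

1. Check the last exon base and intron positions three to six. When these flanks match consensus, expect a single donor substitution to leave many cells fluorescent, probably through retained U1 pairing and high plasmid dosage.
2. Substitute both of the first two intron bases, because switching the reporter off requires two hits. One donor change plus an altered flank is the alternative.
3. Run the mutant beside the parent with a transfection marker, and accept it only if it matches marker-only cells. The rule derives from one intron, so yours needs checking.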